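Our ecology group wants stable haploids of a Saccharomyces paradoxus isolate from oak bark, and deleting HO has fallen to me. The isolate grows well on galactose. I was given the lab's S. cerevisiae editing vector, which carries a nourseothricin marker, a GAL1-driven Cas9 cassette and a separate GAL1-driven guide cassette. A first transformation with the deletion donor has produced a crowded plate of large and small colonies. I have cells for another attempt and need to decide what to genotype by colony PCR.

My instinct is to take the biggest, since losing HO should cost nothing and edited cells escape cutting. But this vector holds the GAL1 promoter twice, and the copies can recombine. That probably strips out editing machinery while preserving drug resistance. Such cells race ahead, while those with a working plasmid are held back by making Cas9 and repairing breaks. The small colonies are therefore my best candidates.

That expectation rests on a few related vectors in baker's yeast, so I need to check that it carries over to this species.

1. I'll repeat the transformation and plate thinly on selective galactose, because size on the present plate partly reflects crowding. I'll allow four to five days at 30°C, adjusting if this isolate needs it.
2. I'll take twelve small, isolated colonies, plus six large ones solely to test the size rule here. Each gets its size written down before restreaking.
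3. I'll run PCR with primers beyond both donor arms, compare the two classes, and sequence only clean deletions with no remaining wild-type band. Being small proves nothing by itself.
4. From the edited fraction p among the small colonies, I'll size any further screen as n = ln(0.05)/ln(1 − p), rounded up. Should p be 0.25, eleven colonies would give a 95% chance of at least one hit.
5. I'll cure the plasmid and grow the clones beside the original isolate before sporulating them. One that stays slow may be petite or harmed by the edit.

If I include a plate without donor and big colonies appear there, I won't discard the guide on that basis. Recombined plasmids could produce them even with an excellent guide.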